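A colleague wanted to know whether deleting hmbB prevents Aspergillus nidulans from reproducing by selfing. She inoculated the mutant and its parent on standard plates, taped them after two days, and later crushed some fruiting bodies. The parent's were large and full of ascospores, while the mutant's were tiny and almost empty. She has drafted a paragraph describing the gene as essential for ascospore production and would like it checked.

Regrow both strains on 40–45 mL of complete medium per 9 cm dish, with the lids on but never sealed. The hmbB mutant makes tiny, nearly barren cleistothecia both under tape and on unsealed plates of ordinary depth, yet some reach normal size on deep, unsealed agar. The parent fruits either way, so it gave her no warning.

Incubate at 37 °C in darkness, leaving the colonies free edges, because the few large bodies arise at the perimeter. Harvest separate plates at two, four and six weeks. Ascospores take four to six weeks to become abundant and lose viability meanwhile, making week four a sensible compromise.

Clean, measure and individually crush at least ten bodies, scoring large and miniature ones separately and noting how common each is. Plate at least 100,000 mutant spores and calculate percentage viability as 100 × colonies / spores plated.

The mutant seems to need intermediate oxygen restriction, but that is an inference from limited evidence. She should run taped and ordinary unsealed plates alongside before rewriting the paragraph.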